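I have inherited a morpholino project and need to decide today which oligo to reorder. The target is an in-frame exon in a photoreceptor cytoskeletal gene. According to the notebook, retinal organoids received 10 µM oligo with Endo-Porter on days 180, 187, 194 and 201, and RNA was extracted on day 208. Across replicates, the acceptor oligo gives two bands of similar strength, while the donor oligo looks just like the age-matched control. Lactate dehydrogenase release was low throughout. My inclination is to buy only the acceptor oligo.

Could I be discarding a good reagent? That happens when mature organoids are harvested within days of dosing, because skipping can take weeks to build. With such a sample, I would wait and redose before judging.

But day 208 is four weeks after the first of four weekly doses. Both oligos have already had the time and repetition they need, and the acceptor result shows that delivery and detection worked. I can take the comparison at face value.

I will quantify the bands, adjust for product length, and work out 100 × skipped / (skipped + full-length) for each replicate. Then I will run quantitative PCR on the remaining cDNA. Provided baseline inclusion is nearly complete and total transcript is steady, the fall in exon-containing message should approximate my gel figure. Before interpreting any phenotype, I will also need protein levels and a knockdown of all isoforms for comparison.

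I see no reason to prolong the donor test or push it toward toxic concentrations. I am ordering the acceptor oligo and keeping the existing schedule.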